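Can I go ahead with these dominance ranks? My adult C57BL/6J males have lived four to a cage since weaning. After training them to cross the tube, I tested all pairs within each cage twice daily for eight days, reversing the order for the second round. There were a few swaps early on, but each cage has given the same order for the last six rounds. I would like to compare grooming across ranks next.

Yes, use them. Tube ranks become doubtful when singly housed strangers meet only in the apparatus. Such males often keep reversing over a week, and they should first have a round robin of resident-intruder encounters in each other's cages, where relative defensiveness predicts rank better than attacks or weight. Your mice have shared a cage since weaning, so their relationships already exist and staged encounters are unnecessary.

Rank each mouse by wins within its cage, as usual. Six unchanged round robins satisfy the criterion of at least four. Results on hierarchy stability are mixed across laboratories, so document your own with the routine check: simulate your schedule with coin-flip winners, and confirm that your ranks and pairwise outcomes repeat more often than the simulated ones.

Then score grooming blind to rank, keep cage membership unchanged, and account for cage in the analysis. If observations continue for long, an occasional tournament will show whether the order still holds.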